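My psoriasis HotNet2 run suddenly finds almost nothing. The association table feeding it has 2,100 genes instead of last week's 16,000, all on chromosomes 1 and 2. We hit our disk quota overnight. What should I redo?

Redo the association step, or at least whichever part wrote that table, and then everything downstream. The quota almost certainly cut the output short, leaving HotNet2 with about an eighth of your genes and none of the psoriasis signal from chromosome 3 onward, including the MHC.

Free up space first, keeping the logs and last week's results. Search the logs for "Disk quota exceeded" and look at the intermediate files to see how far back to go:

- If the per-chromosome results are all complete, only the merge failed, so just merge them again.
- If some are missing or short, rerun those chromosomes. Include chromosome 2, which probably stopped partway through.
- If one job writes the whole table, rerun that job.
- If genotype, annotation or gene group files were also written overnight, check that they cover every chromosome and rebuild any incomplete ones first, along with their indexes.

Use a fresh output directory or force the rerun, because a pipeline may treat a truncated file as finished. Before going further, confirm that the table has about 16,000 genes, per-chromosome counts similar to last week's, and a complete final line.

Then regenerate the heat file and repeat HotNet2, including delta selection and significance testing. You can reuse the influence matrix and permuted networks, which are the expensive part, provided they predate the quota problem and the network and beta are unchanged. If the association inputs and settings haven't changed either, you can simply use last week's table.

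It is worth having the pipeline write to a temporary filename and rename it only after checking the gene and chromosome counts, so that the next full disk stops the run.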